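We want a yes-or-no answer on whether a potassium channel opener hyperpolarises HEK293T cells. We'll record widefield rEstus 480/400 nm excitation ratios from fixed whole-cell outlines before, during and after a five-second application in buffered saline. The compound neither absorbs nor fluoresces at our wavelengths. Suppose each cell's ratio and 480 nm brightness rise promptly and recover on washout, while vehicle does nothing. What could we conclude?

Optical interference from the drug would be most people's first objection, but its spectra dispose of that.

Your outlines do gather surface and interior light into one figure, and such totals overstate the part you care about. Internal rEstus can be bright at 400 nm though dark at 480 nm, so whole-cell ratios make cells seem depolarised by differing amounts. To mislead you, however, that bias must enter an absolute voltage or a comparison between different cells.

You are asking which way each cell moves from its own baseline within seconds. A standing pool of internal sensor may well lower all three readings, but it cannot create a reversible rise or turn a fall into one.

Since the sensor brightens as voltage becomes more negative, that result would support hyperpolarisation. Go ahead with whole-cell outlines, and report the direction of the paired change.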